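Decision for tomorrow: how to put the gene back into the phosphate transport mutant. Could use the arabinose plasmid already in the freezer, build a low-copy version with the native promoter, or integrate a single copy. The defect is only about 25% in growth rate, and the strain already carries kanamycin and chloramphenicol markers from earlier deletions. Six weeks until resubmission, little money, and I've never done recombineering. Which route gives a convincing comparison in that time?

Build the low-copy plasmid with the native promoter. It should take about two weeks, and near-normal expression matters because overproducing a transporter can cost as much growth as your 25% defect.

- Borrow an ampicillin or spectinomycin resistant pSC101 backbone, such as ampicillin resistant pWSK29, and order primers tomorrow.
- Include about 300 bp upstream. If the gene is internal to the pst operon, join it to the promoter ahead of pstS. Check whether your deletion is polar, since you may need the downstream genes too.
- Compare parent plus empty vector, mutant plus empty vector, and complemented mutant, keeping the other deletions identical. First check, without antibiotic, that the mutant grows alike with and without empty vector, since a sick control can fake rescue. Read about every six minutes and look for dips below OD600 0.25 on a linear plot.
- Measure exponential growth rates in the medium that showed the defect, using three independent transformants on three days. Report confidence intervals, and aim to finish by week four.

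Meanwhile, transform in the arabinose plasmid if its marker is compatible, and try 0.0002 to 0.2% arabinose. It's a nearly free fallback, and a clean rescue could be enough if its empty vector passes the same check. Empty pBAD30 can promote lysis in a host carrying your two markers and an unnoticed ϕ80 prophage, though this may be peculiar to one strain. If you see dips, test the supernatant for plaques on a sensitive strain and validate an inactive insert as your control. Also, glucose represses the promoter, intermediate induction varies between cells, and strains that metabolise arabinose gain an extra carbon source.

I'd integrate only if a reviewer demanded single copy or plasmid burden obscures the rescue. In that case, use Tn7 delivery with pGRG25, which needs neither recombineering nor another chromosomal marker.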